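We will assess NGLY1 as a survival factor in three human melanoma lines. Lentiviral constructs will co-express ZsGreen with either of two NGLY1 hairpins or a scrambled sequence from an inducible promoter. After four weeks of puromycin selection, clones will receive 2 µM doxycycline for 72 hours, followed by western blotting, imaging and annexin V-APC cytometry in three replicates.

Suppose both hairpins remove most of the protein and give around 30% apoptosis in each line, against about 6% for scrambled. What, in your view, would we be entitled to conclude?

Let's follow one cell through the experiment. It spends four weeks in puromycin with its hairpin largely off, so it has had little reason to adapt to NGLY1 loss. Then doxycycline arrives. Within hours it starts making ZsGreen and hairpin RNA, and over the next day or two its existing NGLY1 decays or is diluted by division. By 72 hours it has probably spent a good while short of the enzyme, which is the state we want to measure.

Could the induction itself be killing it? Doxycycline can slow mitochondrial translation, ZsGreen is a foreign protein, and hairpins compete for the cell's RNA processing machinery. But 2 µM is only about 1 µg/ml, and the scrambled cell experiences all of these too. It sits at 6% apoptosis, so those burdens would need to be several times more lethal with both targeting constructs to explain a gap of 24 percentage points. With comparable green fluorescence, that is unlikely. They might sensitise the cell somewhat, but the extra death would still depend on knockdown.

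Our cell could also lose an unintended transcript. However, two different sequences would have to produce similar accidental killing across three lines, which is much less plausible than an effect of their shared target.

Finally, we detach, wash and stain it. Rough handling can make it bind annexin, but the low control value limits that concern. If it has already died and floated off, discarding the medium would make us underestimate death, so we pool floating and attached cells. APC is well separated from ZsGreen.

We can conclude that NGLY1 supports survival in these three melanoma lines under these culture conditions, with depletion raising apoptosis about fivefold at 72 hours. A hairpin-resistant rescue would strengthen that further. We have not yet shown that the dependence requires catalytic activity, spares normal melanocytes or holds in tumours.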